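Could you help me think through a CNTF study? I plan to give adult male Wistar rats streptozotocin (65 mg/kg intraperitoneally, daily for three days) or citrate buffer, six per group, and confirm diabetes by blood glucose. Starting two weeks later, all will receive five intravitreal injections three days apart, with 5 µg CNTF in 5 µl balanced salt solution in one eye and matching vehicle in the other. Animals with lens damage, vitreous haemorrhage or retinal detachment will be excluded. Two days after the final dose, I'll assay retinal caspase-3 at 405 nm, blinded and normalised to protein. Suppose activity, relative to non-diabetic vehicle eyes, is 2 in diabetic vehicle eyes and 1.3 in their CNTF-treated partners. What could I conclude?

Consider what your retinal cells experience at each injection. Five microlitres is a sizeable addition to a rat eye, so they face a brief pressure rise, followed by a local wound response that can both kill cells and release protective factors. However, the partner eye and the non-diabetic eyes go through the same five injections, and you exclude the major injuries. To create your result, damage would have to be consistently greater with vehicle than with CNTF, by about a third of the total signal, and nothing in the procedure suggests that. Diabetes may increase sensitivity to puncture, so the twofold rise strictly describes injected eyes, but the paired treatment comparison holds.

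Those cells also live in an animal given a heavy streptozotocin regimen, since one 65 mg/kg dose usually suffices. I would review the need for three because of weight loss and mortality. Direct toxicity is nevertheless an unlikely explanation for the retinal signal. Streptozotocin disappears within hours, whereas the cells have experienced about four weeks of hyperglycaemia by collection, shared equally by both eyes.

Would they still be responding to CNTF two days after the last dose? Much of the free protein may have cleared, but 5 µg is a large dose, and the transcriptional and glial responses last for days. You are also sampling within your normal dosing interval, while the diabetic stress continues. Any fading would tend to understate the benefit.

You could conclude that CNTF lowers retinal caspase-3-like activity in these diabetic rats by about 35%, removing roughly 70% of the excess over non-diabetic vehicle eyes. That supports reduced apoptotic signalling, and your non-diabetic CNTF eyes will show whether it also lowers baseline activity. Identifying the protected cells, or claiming lasting survival or better vision, would require histology and functional testing.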